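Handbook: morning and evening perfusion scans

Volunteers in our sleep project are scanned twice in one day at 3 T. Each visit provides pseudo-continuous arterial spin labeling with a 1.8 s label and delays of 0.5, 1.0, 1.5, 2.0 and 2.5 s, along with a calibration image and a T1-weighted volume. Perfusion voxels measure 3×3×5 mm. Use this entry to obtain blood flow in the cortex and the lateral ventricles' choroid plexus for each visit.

Always model cerebrospinal fluid (CSF) alongside gray matter (GM) and white matter (WM). Label reaches CSF and survives there, so the conventional two-tissue fit overstates cortex by about 10% and plexus by about 30%, even at our delays.

1. Transform all three fraction maps into perfusion space, so that they describe the measured voxels. Confirm that the plexus is classed as GM, since its signal will come from that coefficient.

2. Reduce arterial signal, which would otherwise pass for perfusion. Fit each voxel with the Buxton model plus 2·α·M0b·aBV·exp(−ATT/T1b), applied from arrival time ATT until ATT + 1.8 s, and subtract this added term. Here α is labeling efficiency, aBV is arterial blood volume, and M0b and T1b are blood's equilibrium magnetization and T1.

3. For every delay, solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares over 5×5 in-plane kernels. Each p is a fraction and each m a pure signal. This step matters most, because it keeps CSF label out of mGM. Retain CSF even if the plexus gets a separate column.

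4. Set mCSF aside. It is unstable where fluid is scarce, and contains arterial signal despite step 2. An early peak that fades quickly betrays arteries, since real CSF signal builds slowly. Exchange measurements need echo times around 1.3–1.8 s.

5. Fit the kinetic model to mGM across delays to obtain flow. For the plexus, use mGM in a region that also covers the adjacent fluid.

6. Rerun without CSF as a check, because better accuracy is established only in simple simulations, and the percentages above partly reflect arteries. Exclude voxels above 30% WM, then plot the relative difference by delay and in 10% GM bins. Including CSF should lower values near sulci and ventricles, with little change above 90% GM.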